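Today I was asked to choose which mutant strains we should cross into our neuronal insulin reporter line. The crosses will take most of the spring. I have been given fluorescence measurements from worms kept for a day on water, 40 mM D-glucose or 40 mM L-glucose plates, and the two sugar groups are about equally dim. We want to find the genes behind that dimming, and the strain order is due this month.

Most people would start by ordering osmotic stress mutants. Yet L-glucose can trigger a glucose response without being metabolized, so matching drops could send me after the wrong pathway. Before ordering, I'll rerun the three groups beside 40 mM sorbitol and compare each glucose directly with it, using confidence intervals. If sorbitol dims the neurons equally, osmotic genes are sensible candidates. If it stays near water while both glucoses fall below it, I'll pursue glucose effects that bypass metabolism. Our current images cannot settle that choice.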